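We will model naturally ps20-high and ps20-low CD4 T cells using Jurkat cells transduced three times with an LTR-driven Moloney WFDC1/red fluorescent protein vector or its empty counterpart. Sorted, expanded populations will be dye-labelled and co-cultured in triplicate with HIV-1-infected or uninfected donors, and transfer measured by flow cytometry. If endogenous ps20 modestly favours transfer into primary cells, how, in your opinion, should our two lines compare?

A Moloney vector integrates into the genome, and its LTR drives sustained WFDC1 expression in Jurkat cells. Three rounds of transduction tend to raise copy number, while sorting enriches expressing cells. Using populations averages over integration sites, and the empty vector controls for transduction and sorting. The main difference between your lines should therefore be the amount of ps20 they make.

That amount could exceed what naturally ps20-high T cells produce. To overturn the prediction, however, excess ps20 would have to lose or reverse its normal activity, or the control line would have to be saturated already. Nothing described points to either. Your premise is that endogenous ps20 favours transfer, so supplying more should push the same way until the response levels off. Overexpression thus bears mainly on the size of the difference, which need not match the modest effect in primary cells.

I would expect the WFDC1 line to acquire more virus than the empty-vector line. With infected donors, a larger proportion of its dye-labelled targets should score positive for HIV-1. The empty-vector line should still show clear transfer, since ps20 assists a process that already operates through Env and CD4. With uninfected donors, both lines should remain near background.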